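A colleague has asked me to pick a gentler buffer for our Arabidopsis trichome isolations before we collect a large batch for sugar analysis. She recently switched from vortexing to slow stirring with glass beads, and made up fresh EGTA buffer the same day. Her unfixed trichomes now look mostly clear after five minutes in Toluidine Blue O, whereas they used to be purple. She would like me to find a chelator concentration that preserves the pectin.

Before changing the buffer, I need to give her cells more time in the dye. Switching to stirring is enough to explain the paleness: vortexed trichomes colour in minutes, probably through injury, while stirred ones need around an hour. Titrating EGTA against a five-minute stain could have me chasing a loss that never happened. I'll mix equal volumes of her rinsed suspension and 0.02% dye, close the tube, and leave it in the dark at room temperature for 60 minutes. If the cells turn pink-purple, her slides give no reason to reformulate. If not, I'll stain longer before suspecting extraction.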